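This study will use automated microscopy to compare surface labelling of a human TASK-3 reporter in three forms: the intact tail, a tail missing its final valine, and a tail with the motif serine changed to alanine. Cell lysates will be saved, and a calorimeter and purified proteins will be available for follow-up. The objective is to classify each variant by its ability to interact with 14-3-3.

Images will be scored for trafficking only. We expect the deletion to lose most surface labelling, but it both impairs phosphorylation and weakens binding, and microscopy cannot separate these defects.

Affinity will be measured by isothermal titration calorimetry with synthetic parent and deletion phosphopeptides, which removes any dependence on a kinase. The pair will be run under identical conditions against several isoforms, including beta, gamma, zeta and sigma. Unphosphorylated peptide will be the negative control. For each isoform we will report both dissociation constants and the ratio Kd(deletion)/Kd(parent).

Concentrations will be chosen to resolve low micromolar binding, because the deletion weakens affinity only severalfold to roughly twentyfold outside sigma. Sigma binding becomes too weak to measure, and that result will not be extended to the other isoforms.

Phosphorylation will be a separate endpoint. All three lysates will run on one Phostag gel, with and without phosphatase, and we will quantify the shifted fraction.

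The serine-to-alanine variant will serve as the nonbinding reference. The deletion will be classified isoform by isoform from its titrations, with its phosphorylated fraction reported alongside.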